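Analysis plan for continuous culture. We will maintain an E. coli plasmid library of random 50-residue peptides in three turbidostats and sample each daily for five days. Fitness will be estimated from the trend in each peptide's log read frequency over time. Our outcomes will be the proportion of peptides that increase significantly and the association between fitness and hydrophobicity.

The conventional analysis treats every sequence as independent, which counts evidence repeatedly when near-identical relatives share a fitness. Such relatives can pass read filters and appear in every vessel, and one family can account for about a fifth of retained sequences. We will therefore begin with single-linkage clustering on Hamming distance, at a cutoff giving stable membership, and report numbers of sequences and families. The proportion and its interval will use each family's most precisely measured member. The hydrophobicity model will include family as a random effect, and we will confirm its conclusion using those representatives.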